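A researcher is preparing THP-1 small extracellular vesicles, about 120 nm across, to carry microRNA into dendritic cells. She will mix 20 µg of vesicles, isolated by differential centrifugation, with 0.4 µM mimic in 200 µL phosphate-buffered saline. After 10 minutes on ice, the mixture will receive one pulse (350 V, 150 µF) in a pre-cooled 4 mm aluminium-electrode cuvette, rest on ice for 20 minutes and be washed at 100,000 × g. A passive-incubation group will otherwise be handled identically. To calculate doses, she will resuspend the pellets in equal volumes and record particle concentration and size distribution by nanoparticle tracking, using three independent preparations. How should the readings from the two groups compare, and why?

Let's list what differs between the groups. The pulse could deform or clump vesicles, but pores reseal, and 875 V/cm induces only about 8 mV across a membrane on a 120 nm vesicle, so direct damage should be modest.

However, only the pulsed sample has current driven through aluminium. We discharge 150 µF × 350 V, or about 50 mC, enough to dissolve up to roughly 0.2 µmol of metal. In phosphate buffer, that gives roughly 15 to 20 µg of aluminium hydroxide or phosphate, comparable to our vesicle input. This precipitate can bind RNA and vesicles, pellets at 100,000 × g and scatters light, so tracking counts it as particles. Passive incubation cannot cancel that error.

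We should therefore expect the passive group to stay near 120 nm, and the pulsed group to show a broader, larger distribution, probably with more apparent particles, although heavy clumping could lower the count. Equal counts would not mean equal vesicle doses. We should pulse buffer and mimic without vesicles, then wash and measure it identically, and preferably switch to non-aluminium electrodes. Until that blank is clean, we should base doses on vesicle input, checked against vesicle marker recovery.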